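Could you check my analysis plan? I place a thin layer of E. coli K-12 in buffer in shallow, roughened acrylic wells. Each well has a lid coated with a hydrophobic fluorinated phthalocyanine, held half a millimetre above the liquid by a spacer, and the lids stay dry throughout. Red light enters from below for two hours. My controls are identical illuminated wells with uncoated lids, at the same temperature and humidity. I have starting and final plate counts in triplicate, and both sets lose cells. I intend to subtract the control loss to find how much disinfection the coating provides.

Your subtraction is appropriate, so go ahead with it.

An uncoated control becomes misleading when the coating replaces the surface that bacteria touch. Bare roughened plastic can take many cells out of suspension, and a hydrophobic fluorinated layer can nearly abolish that loss. Subtracting the bare result then removes a background that the coated system does not have, and understates killing.

Your coating sits on a dry lid, across an air gap. The bacteria touch the same acrylic in both sets of wells, so the coating cannot change what they have to stick to. Your controls also share the illumination, temperature and humidity, which makes their loss a fair measure of the background.

1. Convert each plate count to colony-forming units per millilitre, allowing for the dilution and the volume plated.
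2. For every well, calculate the log reduction, L = log10(initial count / final count). If a final sample gave no colonies, use the detection limit and report that reduction as a lower bound.
3. Average L for the wells with coated lids, and separately for those with uncoated lids.
4. Calculate the net effect, E = mean L(coated lid) − mean L(uncoated lid). Working in logs treats the background loss and the treatment as acting independently.
5. For three independent wells per group, calculate the standard error as √(s₁²/3 + s₂²/3), where s₁ and s₂ are the standard deviations of L in the two groups.
6. If you want a percentage, use 100 × (1 − 10^(−E)). This is the reduction in survivors relative to the control.

Report both raw reductions alongside E and its uncertainty. Give the gap, liquid depth and exposure time too, because singlet oxygen travels only a very short way once it enters water, and killing will depend on cells being close to the liquid surface.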